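## Clipped reads can mark an intact site

When mapping structural variants with short reads, it is usual to treat sharp, genotype-linked clusters of clipped reads as breakpoints and join linked clusters into one rearrangement. That inference is unsafe. In cattle, a single segment missing from the reference can produce two clusters: one at its true position and another at an intact site hundreds of kilobases away. Both track a real allele, so trait linkage does not establish location.

## Sequence every site, then remap

1. Extract high-molecular-weight DNA from individuals of contrasting genotype, preferably homozygotes, because PCR favours shorter alleles.
2. Place primers in cleanly aligned flanks around every candidate site and run long-range PCR. A workable starting program is 10 touchdown cycles annealing from 70°C, dropping 1°C per cycle, then 25 cycles at 60°C. For a 13 kb product, extend for 13 minutes at 68°C.
3. Size the products on 1% agarose and sequence them with long reads.
4. Correct the recovered consensus with short reads, locate it by BLAST and insert it into the reference, adjusting the junctions until clipping there stops.
5. Remap the cohort and inspect every original site.

Sequencing separates real breakpoints from intact sites. Expect the amended reference to largely clear the discordant mapping at both.

## Why it happens

Aligners place reads at the best available match and soft-clip the rest. When the reference lacks their true source, reads are misplaced. A short repeat shared by the missing segment and the intact site is the likely anchor, although why one copy among many attracts the reads is unknown. Amending the reference works whatever draws them there, because it supplies their true source.

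## A quick check

For a different system, or a cluster that survives remapping, inspect long reads spanning the site in a homozygous carrier. If they match the original reference from flank to flank, the site is intact.

## Scope and default

This behaviour is established for one repeat-flanked segment at the cattle KIT locus, with 100 or 150 bp paired Illumina reads mapped by BWA MEM to ARS-UCD1.2. Other loci, species, aligners, graph references and insertions too long for PCR are untested, so treat clusters there as candidates, neither proven breakpoints nor presumed artefacts.

By default, sequence across every candidate site before calling a breakpoint, then add the recovered allele to the reference and confirm that remapping clears all the clusters.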